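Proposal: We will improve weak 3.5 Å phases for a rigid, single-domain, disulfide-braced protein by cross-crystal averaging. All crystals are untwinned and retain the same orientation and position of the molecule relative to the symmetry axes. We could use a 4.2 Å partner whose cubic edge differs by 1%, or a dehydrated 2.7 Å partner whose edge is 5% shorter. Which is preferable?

Review: Twinning would compromise either choice, but these crystals are free of it.

Pairing a weak map with a much smaller cell does resemble a risky arrangement. Shrinkage can shift the parts of a molecule, probably explaining why one operator may then yield unreadable density. For a multidomain protein, I would average with the closest cell first and reach the shrunken form by molecular replacement with each domain's density.

That problem requires parts that can move, however, and this protein is one rigid body. A single operator describes it, and the retained placement supplies a starting value.

Choose the 2.7 Å partner, which offers more detail and more independent information. Mask the density-modified map, index consistently, refine the operator and extend the phases gradually to the partner's limit.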